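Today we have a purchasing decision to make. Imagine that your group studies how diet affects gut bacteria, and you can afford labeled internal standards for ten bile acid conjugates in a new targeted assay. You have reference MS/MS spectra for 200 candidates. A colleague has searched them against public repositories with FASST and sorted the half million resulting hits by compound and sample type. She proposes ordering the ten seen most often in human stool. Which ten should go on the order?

What catches a mass spectrometrist's eye is that her ranking rests on scores taken straight from the index. Those scores describe simplified spectra. Related conjugates share strong fragments, and simplification probably removes peaks that would tell them apart from other molecules. A compound may top her list just because it is easy to mimic. When a few shared fragments dominate, most hits can fail on the raw data. We cannot predict the loss here, and looking at a few attractive mirror plots will not repair the ranking.

So we begin by pulling the original scan for each hit through its universal spectrum identifier. Yes, I mean all half million, and whatever we cannot pull stays out of the tally.

Then comes the calculation that matters most for your money. Take both unfiltered peak lists, scale them consistently, and pair peaks one-to-one, within 0.02 Da for high-resolution data. Multiply the paired intensities and add the products. Divide by √(Σa² × Σb²), where those sums run over all intensities in each spectrum. That is the raw cosine. Keep hits above 0.7, starting with a minimum of three matched ions. Let borderline plots guide adjustments, and judge two-ion spectra by eye.

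Now write down what fraction survived for each query. If everything shrank equally, your top ten would stand, but you cannot assume that it will.

Next, ask what else resembles your candidates. Search established libraries with the same cutoffs, leaving out putative entries, and sort the matches into same compound, equivalent ion, isomer and different structure. Report what share of surviving hits comes from queries matching those last two groups. Unknown molecules are missing from that check, so it gives minimum ambiguity and no false discovery rate.

Only then do we attach the metadata and rank by positive stool samples. See who moved, and whether instrument type explains the leaders. Remember that noisy spectra can cost a real compound its place. Shortlist the new top ten, confirm them in stool against your unlabeled standards under identical conditions, and place the order.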